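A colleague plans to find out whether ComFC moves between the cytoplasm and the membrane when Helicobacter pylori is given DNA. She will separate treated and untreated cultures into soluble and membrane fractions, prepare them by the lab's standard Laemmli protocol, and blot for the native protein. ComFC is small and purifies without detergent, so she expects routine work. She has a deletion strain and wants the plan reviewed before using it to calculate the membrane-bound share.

The change that matters most is to remove the boiling step from the standard protocol. With at least one antibody, native H. pylori ComFC is undetectable in boiled extract but gives a specific band in unboiled extract. Its small size and detergent-free purification do not protect it. As written, the plan could leave her with blank lanes and no share to calculate.

I recommend this procedure.

1. Lyse and fractionate in the cold with protease inhibitors, because there will be no heating to inactivate proteases. Save some whole extract and record each fraction's volume.
2. If her antibody has not been checked for this effect, mix wild-type and deletion extracts with SDS sample buffer, divide each, and boil one half. Blot equal amounts on one gel.
3. Identify ComFC as the band missing from the deletion strain. Predicted size is a poor guide, since unboiled proteins can migrate anomalously.
4. Leave the fractions unboiled unless that comparison shows an equal or stronger specific band after heating. If neither treatment gives a band, the result is inconclusive. She should then spike folded, purified ComFC into unboiled extract to estimate her detection limit before proceeding.
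5. Add sample buffer to the fractions just before loading. Load the same proportion of each, and probe for soluble and membrane markers to check the separation.
6. Measure background-subtracted bands within the linear range. With equal proportions loaded, the membrane-bound share is M/(M + S), where M and S are the membrane and soluble signals. Compare this share between treatments across independent cultures.

She should expect a faint band, but it is enough to follow ComFC through fractionation. I would approve the plan with unboiled samples as its default.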